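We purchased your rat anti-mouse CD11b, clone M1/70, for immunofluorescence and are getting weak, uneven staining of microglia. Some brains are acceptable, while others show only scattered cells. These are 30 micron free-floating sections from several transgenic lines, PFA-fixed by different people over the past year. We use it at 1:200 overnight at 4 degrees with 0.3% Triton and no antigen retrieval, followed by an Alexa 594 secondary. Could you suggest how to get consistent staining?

The likeliest cause is variable fixation, because M1/70 staining weakens with prolonged PFA exposure. Stain a good and a poor brain together, adding rabbit IBA1. If IBA1 shows normal microglia where CD11b fails, work through these in order.

1. For existing tissue, compare no retrieval with 10 mM citrate, pH 6, at 80°C for 20 minutes. Heat can also damage this epitope, so test spare sections first.
2. Improve penetration by trying 1:100 for 48 hours at 4°C, with gentle rocking and room for sections to move. Triton can reduce membrane staining, so compare 0.1% with your 0.3%.
3. Check that the secondary is anti-rat and cross-adsorbed against mouse, and block with 5% serum from its host species.
4. For new brains, have everyone perfuse with fresh 4% PFA, post-fix for 4 to 6 hours at 4°C, and transfer to 30% sucrose. Store sections in cryoprotectant at minus 20°C.

If IBA1 is also patchy, suspect poor perfusion or storage damage. If weak staining follows genotype among identically fixed littermates, it may be biological. Developmental Arp2/3 loss, for example, can leave many IBA1-positive microglia with little CD11b. Including one known good section in every run will help you separate tissue problems from staining problems.

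Heavily overfixed brains may not recover. For those, try tyramide amplification or a CD11b antibody validated for paraffin sections, or use IBA1 if you only need counts and morphology.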